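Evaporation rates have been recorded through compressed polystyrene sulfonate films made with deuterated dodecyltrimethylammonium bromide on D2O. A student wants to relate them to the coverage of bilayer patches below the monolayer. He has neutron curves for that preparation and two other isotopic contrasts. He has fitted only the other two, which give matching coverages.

**1. Can he use the matching value?**

He must check first. Coverage may depend on isotopic composition and could be undetectable in his evaporation films, although this is unestablished for his mixture.

**2. How should he check?**

He should share monolayer parameters, including bound polymer, then simulate and fit the amounts of bilayer and its attached polymer for each contrast, allowing both to reach zero.

**3. Which coverage belongs with his rates?**

He should use their own composition's value if separation clearly improves the fit, and otherwise the shared value. Zero means no patches were resolved.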